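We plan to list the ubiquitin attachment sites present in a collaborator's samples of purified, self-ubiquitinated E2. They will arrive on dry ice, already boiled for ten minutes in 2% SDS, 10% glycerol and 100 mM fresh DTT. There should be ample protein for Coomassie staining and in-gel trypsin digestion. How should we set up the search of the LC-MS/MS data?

Choosing what to search for means judging what has survived, and it is easy to be too gloomy. A concentrated sample can lose much of a feature and still display it. In particular, diglycine on an abundant E2's cysteine can be identified after boiling, a gel and overnight digestion, so heat alone wouldn't justify ignoring that residue.

That requires some intact thioester to enter the gel, however. Your samples will have been heated with a large excess of DTT, a thiol that cleaves this bond. The customary assumption that cysteine-linked ubiquitin is gone therefore holds for these tubes.

Digest normally and search for a variable 114.0429 Da addition on lysine, serine and threonine. Check precursor masses and site-defining fragments, and report the list as sites remaining after reduction and boiling. You need no thioester standard.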